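A hurried analyst may call a drug precipitate amorphous because one band in its Raman spectrum matches the melted drug. Yet an unfamiliar crystal form can put a band in exactly that place, and only fuller spectra or a test of crystalline order will expose it. Any reading common to two forms leaves their proportions unknown.

**Exercise**

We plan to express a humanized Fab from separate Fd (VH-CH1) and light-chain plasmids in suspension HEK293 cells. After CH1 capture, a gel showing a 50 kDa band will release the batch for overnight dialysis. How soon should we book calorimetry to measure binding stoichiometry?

**Solution**

Release depends on one band, and anything else of that size will be scored as product. As the crystal hides behind the melt's signal, an Fd homodimer could hide behind Fab's, inflating the active concentration and distorting the stoichiometry.

In CHO cells, some humanized heavy chains slip past the chaperone BiP and emerge as disulfide-linked homodimers even alongside light chain. Their capture, size and melting are Fab-like too. Rates in HEK293 are not established, so allow time for non-reduced intact LC-MS against calculated Fd–light, Fd–Fd and light–light masses. Confirm the booking once pairing is verified, keeping a later slot in case you must re-express with more light-chain plasmid.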